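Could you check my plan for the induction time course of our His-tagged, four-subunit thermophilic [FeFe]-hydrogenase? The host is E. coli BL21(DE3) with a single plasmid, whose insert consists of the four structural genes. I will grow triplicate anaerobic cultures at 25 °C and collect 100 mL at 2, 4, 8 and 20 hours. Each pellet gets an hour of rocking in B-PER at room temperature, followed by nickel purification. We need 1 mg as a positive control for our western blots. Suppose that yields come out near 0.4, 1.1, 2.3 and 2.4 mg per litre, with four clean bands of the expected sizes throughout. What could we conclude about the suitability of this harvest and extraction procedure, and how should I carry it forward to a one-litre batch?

What catches my eye first is that the plasmid carries only the structural genes. E. coli lacks the maturases HydE, HydF and HydG, so the protein will have no complete H-cluster and should be inactive, even when grown anaerobically. Does that matter here? A western control needs the right polypeptides, and these are denatured before detection, so it does not. For the same reason, oxygen damage to the iron-sulfur clusters during extraction is no objection.

Could an hour in B-PER at room temperature allow proteolysis or pull the complex apart? Four clean bands of the expected sizes at every harvest argue against meaningful degradation or loss of a subunit. Host proteins can bind nickel, but they are unlikely to mimic all four sizes so cleanly. Some product might remain insoluble or unextracted, but that matters only if the recovered amount falls short.

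So I turn to yield. One litre harvested at four hours would give 1.1 mg/L × 1 L = 1.1 mg, leaving little margin. Eight hours would give 2.3 mg/L × 1 L = 2.3 mg. Waiting until twenty hours adds only 2.4 − 2.3 = 0.1 mg, which may be within replicate scatter. Scaling up could lower recovery, but at eight hours you need only 1 ÷ 2.3, or about 43%, of the pilot yield.

I would conclude that the procedure suits a western positive control. Grow the litre under the same conditions, harvest eight hours after induction, and keep the same extraction, scaling B-PER and nickel resin in proportion to pellet mass. I expect roughly 2 mg, and am confident that one batch will cover the milligram you need.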